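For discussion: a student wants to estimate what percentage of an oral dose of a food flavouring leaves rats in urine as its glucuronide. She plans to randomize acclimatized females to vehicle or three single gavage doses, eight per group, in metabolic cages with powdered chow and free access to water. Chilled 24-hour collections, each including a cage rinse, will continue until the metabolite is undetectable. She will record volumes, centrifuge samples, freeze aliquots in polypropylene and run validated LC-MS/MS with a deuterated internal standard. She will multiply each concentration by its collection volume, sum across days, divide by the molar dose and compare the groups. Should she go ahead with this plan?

The calculation assumes that the glucuronide measured came from the gavage and survived until analysis. A flavouring, or a precursor of it, might also occur in chow, and the mass spectrometer cannot distinguish dietary glucuronide from the same molecule formed from the dose. That would inflate recovery most at the lowest dose. However, the vehicle rats eat the same chow in the same cages, so any background would show in their urine, and nothing stated suggests that it will be appreciable.

Signal could also be lost. Urine salts and spilled food can suppress ionization, but a coeluting deuterated standard should experience much the same suppression. Bacterial glucuronidase from faeces could cleave the conjugate, but the cages separate the excreta and chilling slows the enzyme. An acyl glucuronide might need acidification to prevent rearrangement and hydrolysis, yet nothing identifies this as one, and stability and selectivity are part of assay validation.

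Incomplete collection is similarly well covered. The rinse recovers material dried on the funnel, and collecting until the metabolite is undetectable captures slow excretion, including any delay from enterohepatic recycling. Because the rinse is part of each measured collection, its dilution cancels when concentration is multiplied by volume. With concentrations in molar units, each mole of monoglucuronide represents one mole of flavouring, so the added sugar mass does not inflate the result. Other metabolites and faecal losses would matter for estimating total absorption, but she is asking only what fraction leaves in urine in this form.

She should go ahead as planned. The risk of a materially misleading estimate appears low, and it is reasonable to be fairly confident in the comparison of percentages across the three doses, with the vehicle group serving as the background reference.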